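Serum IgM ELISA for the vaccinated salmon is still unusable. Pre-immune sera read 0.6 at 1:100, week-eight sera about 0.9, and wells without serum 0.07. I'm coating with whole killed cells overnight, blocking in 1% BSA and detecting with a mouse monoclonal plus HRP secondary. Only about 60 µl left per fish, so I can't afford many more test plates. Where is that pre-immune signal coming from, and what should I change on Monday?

Most likely it's natural salmon IgM sticking to the cells and plastic. Your 0.07 blank largely clears the detection antibodies.

On Monday, block with 5% skim milk for two hours, dilute sera in PBS with 1% milk and 0.05% Tween 20, incubate overnight at 4 °C and wash five times. Pool 3 µl from several fish per time point and titrate twofold from 1:100 to 1:3200, comparing milk with BSA on coated and uncoated wells. Choose the condition that best separates the pools.

Signal on uncoated wells means a blocking problem. Pre-immune signal confined to coated wells suggests cross-reactive antibody or prior exposure, so try fewer cells, then purified LPS or protein antigen. Include a known positive if possible, since the vaccine response may simply be weak.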